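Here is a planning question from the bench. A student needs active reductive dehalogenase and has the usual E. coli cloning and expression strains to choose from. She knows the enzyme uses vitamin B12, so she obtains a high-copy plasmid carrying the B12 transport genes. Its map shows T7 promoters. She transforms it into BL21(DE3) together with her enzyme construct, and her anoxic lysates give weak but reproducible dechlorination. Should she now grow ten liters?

She should hold off, because she has let the helper's map choose her host. The better starting point is DH5α, with the dehalogenase under trc. That pairing can beat BL21(DE3) comfortably with no helper at all. And she can take her transport plasmid along! Even without T7 polymerase, btuCEDFB on high-copy pRSFDuet can raise cobalt content and activity about twofold.

We aren't sure why, and it may not hold for every enzyme. So have her set up four small cultures, all carrying the trc construct: each host with the helper, and each with its empty vector. She shakes them in rich medium and adds 1 µM hydroxocobalamin at OD600 0.4–0.6. When they reach 0.8–1.0, she cools them, flushes with nitrogen, and adds iron, cysteine and 1 mM IPTG for a night at 15 °C.

Staying anoxic, she assays the lysates with titanium(III) citrate and methyl viologen. The culture to scale up is the one whose cells deliver the most product per gram, however faint its band looks.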